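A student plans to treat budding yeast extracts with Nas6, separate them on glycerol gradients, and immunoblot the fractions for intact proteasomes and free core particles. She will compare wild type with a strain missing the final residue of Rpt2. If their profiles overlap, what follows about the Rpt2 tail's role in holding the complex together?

A gradient profile shifts when enough particles separate. Nas6 produces that separation when a mutation sufficiently weakens their interface. Overlapping profiles therefore show only that this particular deletion caused no detectable weakening.

The tail's HbYX motif has three residues, so removing one leaves two untested. In yeast Rpt2, that smaller deletion can look like wild type, although removing all three reveals modest dissociation. A gradient reads the same separation as a native gel and inherits the same problem. She should delete the entire motif and repeat the gradients, with and without Nas6, before judging the tail.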